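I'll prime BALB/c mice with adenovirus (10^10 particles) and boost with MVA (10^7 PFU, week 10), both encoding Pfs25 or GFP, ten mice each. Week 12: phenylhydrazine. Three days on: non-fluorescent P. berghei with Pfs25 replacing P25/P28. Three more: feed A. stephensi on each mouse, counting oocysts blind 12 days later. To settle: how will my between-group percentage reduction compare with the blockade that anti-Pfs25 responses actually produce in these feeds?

Your comparison depends on whether anything besides Pfs25 immunity differs between the groups, so I'd first consider what else the vaccines do. Adenovirus and MVA provoke inflammation that can reduce gametocyte infectivity, but you feed about 20 days after boosting, when that should have largely subsided. Your GFP group also matches the vectors and, assuming similar preparation, their buffers and producer-cell residues.

The inserts could matter if they raised responses against other parasite targets. GFP is immunogenic, but your non-fluorescent parasite should offer it no target. The obvious candidates for cross-reaction with anti-Pfs25 antibodies are native P25 and P28, and both have been removed. Appreciable inflation would require strong blocking through some unrelated protein, which is unlikely.

Then there is the handling. Besides inducing reticulocytes, phenylhydrazine causes oxidative haemolysis and anaemia, altering parasite growth and blood-meal quality. Both groups get it six days before feeding, and it shouldn't remove established IgG. Any anaesthetic can cool the mice and reduce feeding, while mosquito holding temperature affects parasite development, but these are shared too. Pfs25 immunity acts in the midgut, so the same inoculum should give comparable blood infections, and day-12 oocysts are readily counted without fluorescence.

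I'd expect your percentage reduction to match the blockade that anti-Pfs25 responses produce in these feeds, within sampling error and with no material bias either way. Calculate it as 100 × (1 − mean oocysts in the Pfs25 group / mean in the GFP group), using per-mouse means. That measures oocyst intensity, and the reduction in infected mosquitoes may be smaller if control burdens are high.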